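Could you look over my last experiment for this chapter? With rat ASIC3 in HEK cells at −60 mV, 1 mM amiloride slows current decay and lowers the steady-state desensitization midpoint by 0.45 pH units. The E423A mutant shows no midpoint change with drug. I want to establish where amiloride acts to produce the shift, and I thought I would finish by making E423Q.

Compare E423A with wild type without drug first. This mutation moves the midpoint substantially by itself, so it may disrupt desensitization while sparing binding, and E423Q could be equally ambiguous.

Then measure wild-type control-minus-drug midpoints at −60 and +50 mV, keeping calcium and internal solution identical. Expect most of the shift to disappear as pore block weakens. Analyze decay independently at each potential, because the slowing should remain and would mislead you as a proxy. Losing the shift would support a pore contribution, although it would neither prove that site nor exclude others.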